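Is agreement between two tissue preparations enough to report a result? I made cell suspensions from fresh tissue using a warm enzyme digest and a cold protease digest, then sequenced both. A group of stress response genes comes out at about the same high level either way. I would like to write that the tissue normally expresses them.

Agreement leaves their origin unresolved. Chilled cells can still induce heat shock genes, plus cold-specific ones, so both digests may share an artifact. Its size is poorly established, so measure yours.

Dissociate with 10 mM 4-thiouridine for 30 minutes, shielded from light. Include an unlabeled digest and, if feasible, intact animals labeled equally long and then homogenized. Alkylate the RNA with iodoacetamide, sequence, and calculate each gene's T-to-C conversions per reference T sequenced. Strong labeling specific to dissociation indicates induction, whereas strong labeling in intact animals too may reflect fast turnover.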